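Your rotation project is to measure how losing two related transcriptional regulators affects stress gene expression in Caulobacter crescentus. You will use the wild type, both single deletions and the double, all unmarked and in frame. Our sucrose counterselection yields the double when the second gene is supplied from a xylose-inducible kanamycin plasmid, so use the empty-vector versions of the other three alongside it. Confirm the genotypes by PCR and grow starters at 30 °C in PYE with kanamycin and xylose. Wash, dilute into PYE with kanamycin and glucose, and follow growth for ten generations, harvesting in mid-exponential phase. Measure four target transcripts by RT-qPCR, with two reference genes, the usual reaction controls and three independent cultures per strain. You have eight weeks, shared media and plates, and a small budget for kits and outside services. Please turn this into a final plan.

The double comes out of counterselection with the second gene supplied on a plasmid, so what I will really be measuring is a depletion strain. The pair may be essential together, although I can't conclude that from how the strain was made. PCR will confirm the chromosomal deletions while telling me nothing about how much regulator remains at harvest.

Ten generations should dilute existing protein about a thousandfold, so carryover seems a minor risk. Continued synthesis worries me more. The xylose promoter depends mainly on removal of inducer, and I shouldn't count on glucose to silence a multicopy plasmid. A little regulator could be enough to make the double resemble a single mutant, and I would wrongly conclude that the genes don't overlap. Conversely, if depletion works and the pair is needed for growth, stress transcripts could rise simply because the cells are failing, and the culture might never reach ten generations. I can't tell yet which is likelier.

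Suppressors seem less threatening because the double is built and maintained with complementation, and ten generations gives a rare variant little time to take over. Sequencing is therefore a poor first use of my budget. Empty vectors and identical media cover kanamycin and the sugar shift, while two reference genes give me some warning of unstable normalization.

Before accepting the ambiguities of depletion, I should ask whether anyone has let this strain lose its plasmid. Nothing here says so, and a mutant that is hard to recover on sucrose may grow adequately once made. A cured strain would have no promoter to leak.

My first two weeks will go to freezing a stock, passaging several cultures without kanamycin or xylose, and replica plating for the earliest sensitive clones. I will verify the deletions and plasmid loss by PCR, including primers inside the supplied gene. With complementation gone, suppressors become a real concern, so at that stage I will sequence the clones, their plasmid-bearing precursor and the parent, following up extra mutations by complementation.

I will then compare all four plasmid-free strains in PYE without antibiotic or inducer, using three cultures each, growth curves and the planned RT-qPCR controls. Depletion, with residual regulator measured, remains my fallback if the double keeps a plasmid that wild type readily loses, or survives only poorly or through suppressors.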